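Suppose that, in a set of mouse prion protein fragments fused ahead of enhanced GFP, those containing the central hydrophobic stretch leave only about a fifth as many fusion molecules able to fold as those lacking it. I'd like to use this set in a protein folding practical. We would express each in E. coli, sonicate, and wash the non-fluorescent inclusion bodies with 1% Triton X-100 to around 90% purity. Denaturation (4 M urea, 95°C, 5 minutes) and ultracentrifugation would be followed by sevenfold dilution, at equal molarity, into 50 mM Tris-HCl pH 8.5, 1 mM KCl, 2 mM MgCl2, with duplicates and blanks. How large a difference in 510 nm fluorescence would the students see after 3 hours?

I'll follow the protein from the pellet. Dark inclusion bodies contain GFP that has mostly never formed its chromophore, so little pre-existing signal carries through. Washing removes soluble protein, and ultracentrifugation removes whatever hot urea fails to dissolve. The hydrophobic fusions might lose more there, but matching molarity in the supernatants cancels that.

Could cleavage release GFP that folds on its own? The prion N-terminus is protease-sensitive, and freeing just a tenth of the poor folder's GFP would cut a fivefold gap to roughly 3.5-fold. However, previously released soluble GFP is washed away, and 95°C should disable most remaining proteases. I doubt enough cleavage occurs, and a gel of the final samples would show it.

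After dilution to about 0.57 M urea, molecules either fold or end up misfolded and aggregated, which is the difference I want to measure. Folded ones must then oxidise their chromophore, with a half-time of roughly an hour. Could that distort the ratio? Maturation happens inside the same barrel in every construct, so three hours should reveal a similar, substantial fraction of each.

I'd therefore expect about a fivefold difference after blank subtraction, with fusions containing the hydrophobic stretch giving roughly 20% of the others' fluorescence. Both signals may still be rising slowly.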